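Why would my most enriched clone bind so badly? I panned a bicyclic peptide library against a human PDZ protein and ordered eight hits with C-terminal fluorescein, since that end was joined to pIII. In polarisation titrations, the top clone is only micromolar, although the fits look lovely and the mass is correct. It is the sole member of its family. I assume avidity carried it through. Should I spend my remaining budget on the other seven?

Buy that peptide unlabelled before you give up on it. Avidity is plausible, but so far you have shown only that one fluorescein conjugate is weak. Carrying pIII does not prove that an end can carry dye. Fluorescein might clash with the protein or distort the loops, and multivalent display might have concealed a cost of attachment. A nanomolar binder can look micromolar this way, lovely fits and all.

Measure the plain peptide by surface plasmon resonance (SPR), or compete it against your existing conjugate. For competition, use enough protein to bind 50–80% of the tracer, and fit the full competitive equilibrium using that tracer's own Kd. The usual IC50 shortcut ignores depletion. If the IC50 lands near the protein concentration, move to SPR. Be careful about borrowing another family's tracer, which may bind elsewhere.

If funds allow, order the N-terminal conjugate too. There is too little evidence to call either end generally safer, so keep whichever tracer comes within a few-fold of the unlabelled Kd. Compare all eight by unlabelled affinity, and drop this clone if it is still weak.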